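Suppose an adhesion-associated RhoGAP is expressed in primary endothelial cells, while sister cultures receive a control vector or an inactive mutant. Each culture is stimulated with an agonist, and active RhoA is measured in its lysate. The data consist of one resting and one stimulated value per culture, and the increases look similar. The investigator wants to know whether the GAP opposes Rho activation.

A lysate reports T = B + E, where B is basal active Rho and E is active Rho elsewhere. If E dominates or compensates, suppressing B barely changes T. We must therefore isolate B.

The sensor dT-2xrGBD accumulates wherever endogenous Rho is active, and total internal reflection fluorescence microscopy illuminates only the basal layer. Background-subtracted footprint intensity, F(t), thus follows B, scaled by sensor expression. Dividing by the prestimulus mean, F0, removes that scale, along with resting differences. If F(t)/F0 rises in both controls but stays flat with the GAP, basal activation is inhibited.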